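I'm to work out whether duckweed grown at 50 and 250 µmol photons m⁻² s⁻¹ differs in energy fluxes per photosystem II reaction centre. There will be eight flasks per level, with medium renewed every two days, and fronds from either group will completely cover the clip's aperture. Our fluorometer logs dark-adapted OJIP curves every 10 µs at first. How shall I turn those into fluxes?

Frond size would be most people's first worry, but a filled aperture gives me the same measured area throughout.

What bothers me more is that I can only reach these numbers through a model, and the usual one settles an uncertain property in advance. If it's settled wrongly, the remaining quantities have to compensate. NMR binding fits do this when told that free and bound protein lose signal equally fast: where the bound form decays faster, they undercount it and still fit nicely.

The JIP-test's advance decision is that photosystems are unconnected. If closed centres feed open ones, fluorescence starts rising more gently, and I'd mistake that for less trapping. Shade-grown orchids seem to be better connected, but I can only suspect the same of duckweed.

So growth light could manufacture or invert my difference through connectivity alone. I'll extract fluorescence at 50, 100 and 300 µs, 2 ms (FJ) and the maximum (Fm). My spreadsheet needs VJ = (FJ−F50)/(Fm−F50), W = (F100−F50)/(FJ−F50), WE = 1−[(FJ−F300)/(FJ−F50)]^(1/5), and the curvature C = (WE−W)/[VJ×W×(1−WE)]. Every trace's standard fluxes get multiplied by its own 1 + C. Since reading curvature as connectivity is still debated, I'll test both sets and say where they disagree.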